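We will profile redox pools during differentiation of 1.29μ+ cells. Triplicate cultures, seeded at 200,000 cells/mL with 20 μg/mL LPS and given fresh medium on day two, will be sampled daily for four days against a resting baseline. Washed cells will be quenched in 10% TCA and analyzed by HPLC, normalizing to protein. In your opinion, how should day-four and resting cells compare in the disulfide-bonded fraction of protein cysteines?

Your measurement will mostly reflect where the cell's protein resides. Cytosolic and nuclear cysteines are kept largely reduced, whereas proteins in the secretory pathway are rich in disulfides. LPS drives these cells toward antibody secretion, expanding the endoplasmic reticulum and filling it with IgM, which carries many disulfides within and between its chains. Although much of that antibody leaves, the pool being folded and assembled should be substantial by day four. Expressing disulfide-bonded cysteines as a fraction of the total removes the effect of simple cell enlargement.

I did consider whether crowding could produce the same change, since your day-four cultures will be denser than the baseline. To compete with IgM accumulation, it would have to oxidize several percent of all protein cysteines. That would take a considerable failure of the thioredoxin and glutathione systems, well beyond a modest shift in glutathione redox potential. Starting at 200,000 cells per mL and feeding on day two makes that unlikely, particularly as proliferation slows with differentiation. Crowding may affect the small oxidized glutathione pool, but it should not determine your protein result.

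Late cell death could also add oxidized protein, because these cells are short-lived once differentiated. A small dead fraction would slightly exaggerate the increase, so record viability at harvest and remove dead cells if it falls substantially. Washing removes most secreted antibody and serum protein, and the TCA quench suppresses thiol exchange afterward.

I would expect a clearly higher disulfide-bonded fraction on day four than in resting cells, with two- to threefold as a rough estimate. Most protein cysteines should still be reduced. The rise should come mainly on days three and four, as IgM production becomes heavy, and is best read as accumulation of disulfide-rich secretory protein rather than general oxidative stress.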